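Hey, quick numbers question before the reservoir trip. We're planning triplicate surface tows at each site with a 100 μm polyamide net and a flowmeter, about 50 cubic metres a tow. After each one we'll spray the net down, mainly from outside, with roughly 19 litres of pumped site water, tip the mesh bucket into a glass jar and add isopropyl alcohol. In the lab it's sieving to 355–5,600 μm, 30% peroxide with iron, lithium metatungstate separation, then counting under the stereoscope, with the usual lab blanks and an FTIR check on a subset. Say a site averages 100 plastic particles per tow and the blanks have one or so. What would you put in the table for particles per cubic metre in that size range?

I'd put 2.0 particles per cubic metre, from 100 particles divided by 50 cubic metres. Subtracting the blank gives 1.98, which rounds to the same thing.

I did wonder about the wash adding plastic, but the amounts are too small. Nineteen litres is 0.019 cubic metres, so at the site's concentration it holds roughly 0.04 particles in your size range. Even if it all went into the net and was a hundred times dirtier than the water you towed, that would be only about four particles. Since you're spraying mainly from outside, the 100 μm mesh will also keep out most of anything big enough to count.

The net, pump or previous sample would have to contribute ten or more pieces over 355 μm per tow to move the figure much. Intact nylon mesh is unlikely to shed that many, anything from the pump mostly meets the outside of the net, and washing down after each tow should leave only a few stragglers. For comparison, counting noise alone is roughly ten particles on a count of 100, and patchiness between tows will probably be larger.

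For the table, divide each tow's count by its own flowmeter volume, then report the mean and standard deviation of the three. Label it as surface-water microplastics of 355–5,600 μm, and put the blank count and FTIR confirmation rate in a footnote.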